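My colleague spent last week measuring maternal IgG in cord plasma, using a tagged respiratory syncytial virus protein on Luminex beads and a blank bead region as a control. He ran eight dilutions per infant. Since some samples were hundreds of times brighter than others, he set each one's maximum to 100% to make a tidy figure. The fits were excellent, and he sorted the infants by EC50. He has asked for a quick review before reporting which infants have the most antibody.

The ranking should be redone from the original fluorescence values. The brightness differences that he scaled away may be his best measure of antibody level. Simply refitting the raw data will not help, because an individually fitted EC50 ignores height too. A dim curve and a bright one can bend at exactly the same dilution.

He should first superimpose the raw curves. If they flatten at widely separated levels, as his description suggests, flatness cannot be read as a common saturation limit. He should then subtract the blank beads and sum the trapezoids under each curve on a log-dilution axis, using the same span for every infant. A simpler candidate is the log of the antigen-to-blank ratio at about 1/100, provided replicates agree there. Any bright samples that meet at the reader's limit need more dilution.

This behavior has not been established for every bead system, so he should test a subset in a separate quantitative assay and compare scatterplots and Spearman coefficients for all three scores. If the ratio matches the area's performance, one dilution will do in future. Either should be reported as semiquantitative.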